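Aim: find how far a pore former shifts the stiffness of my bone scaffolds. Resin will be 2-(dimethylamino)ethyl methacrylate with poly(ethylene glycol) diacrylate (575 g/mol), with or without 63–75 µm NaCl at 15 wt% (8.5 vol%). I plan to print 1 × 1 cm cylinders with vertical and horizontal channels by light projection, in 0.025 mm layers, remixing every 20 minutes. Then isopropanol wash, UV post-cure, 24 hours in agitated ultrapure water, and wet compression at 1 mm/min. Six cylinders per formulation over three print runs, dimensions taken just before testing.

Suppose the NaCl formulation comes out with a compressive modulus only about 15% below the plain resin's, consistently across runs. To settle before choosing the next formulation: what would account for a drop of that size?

The obvious reading is that the drop is simply what the added porosity costs. Stiffness follows volume fraction, so the relevant loading is 8.5%. For a solid with scattered, roughly equiaxed voids, relative modulus is approximately (1 − porosity)², which gives 0.915² ≈ 0.84, or a drop of about 16%. The printed channels are common to both formulations and largely cancel in the ratio.

At this loading, though, most crystals will be isolated from one another. Could they remain sealed in, so that the drop is small because leaching failed? That would require a matrix that keeps water out, whereas this amine methacrylate and PEG network swells in water and lets small ions through. Salt should diffuse on the order of a millimetre or more in a day, and the channels shorten the path out. Any pocket still holding brine has no shear stiffness and behaves much like a water-filled pore. If most crystals stayed solid, they would act as rigid filler, tending to maintain or raise the modulus, which is hard to square with a reproducible drop of nearly the full predicted size.

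The porosity explanation holds: about 15% is what this much salt should deliver. For a softer scaffold, the next formulation needs a larger salt volume fraction. As rough guides, 20 vol% should lower the modulus by 35% and 30 vol% by half, provided the resin still prints well.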